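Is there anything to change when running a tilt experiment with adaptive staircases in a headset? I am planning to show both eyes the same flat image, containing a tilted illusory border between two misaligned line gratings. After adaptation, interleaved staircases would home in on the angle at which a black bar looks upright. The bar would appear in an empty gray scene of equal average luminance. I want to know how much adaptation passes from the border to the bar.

Add a scene in which the bar sits among lines. Human tilt aftereffects depend partly on how well the adapting and test backgrounds agree, and a staircase only finds subjective vertical for whatever display you give it. In the empty scene it could converge precisely on almost no shift while missing transfer.

Make the new scene from your gratings, keeping their orientation, line width, spacing and luminance but removing the misalignment so that no border remains. Position the continuous lines midway between the adapting lines and render the black bar over them in the same plane.

Give every wearer four sets of staircases: adapted and unadapted among lines, and adapted and unadapted on gray. Counterbalance the blocks, and never let one staircase span two backgrounds. Subtract each scene's unadapted estimate from its adapted estimate to cancel additive biases.

You should see a larger shift among lines, though nowhere near what a real adapting bar produces. Compare the scenes within wearers, and report the lined result with the gray one beside it.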